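Crossing two yeast mutants is meant to reveal whether cells can survive with both mutations. But some histone library strains have apparently doubled their chromosome sets while still mating normally. Their crosses yield dead spores regardless of the mutations. In general, when a stock fails a test unaided, that test says little about whatever you did to it.

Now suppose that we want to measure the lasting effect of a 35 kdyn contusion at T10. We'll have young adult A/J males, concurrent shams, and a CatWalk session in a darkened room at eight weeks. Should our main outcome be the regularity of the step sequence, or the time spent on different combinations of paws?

Counting spores assumes that the stock would otherwise make live ones. Scoring step order assumes that the mouse would otherwise step regularly. A/J mice don't: uninjured, they score around 50%, and their print positions are abnormal too. In yeast the background invents an effect, whereas here it probably buries one, and we'd wrongly announce recovery.

You can rebuild a yeast strain, but here we change the measurement. Choose paw combinations, which is where the A/J deficit is known to appear. Put girdle support first, meaning the percentage of time on just the front pair or just the hind pair, and four-paw support second. Compare with the shams, two-sided, and check for speed effects. The evidence is narrow, so pilot that ranking locally.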